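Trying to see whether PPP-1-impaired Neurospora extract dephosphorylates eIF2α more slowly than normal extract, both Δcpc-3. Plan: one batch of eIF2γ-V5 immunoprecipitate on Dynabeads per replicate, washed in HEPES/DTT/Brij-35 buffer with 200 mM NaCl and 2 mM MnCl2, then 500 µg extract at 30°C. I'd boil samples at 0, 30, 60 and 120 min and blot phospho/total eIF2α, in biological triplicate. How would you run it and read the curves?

Let's draw what each tube contains. The beads supply phospho-eIF2α, so they must come from a strain with functional CPC-3. Splitting one batch matches the substrate, and neither Δcpc-3 extract can rephosphorylate it.

What might fail to cancel? Each extract brings its own unphosphorylated eIF2α, possibly in different amounts, which inflates the total signal. That could shift raw ratios considerably, but if the protein is stable, dividing each curve by its own time zero removes it. We just need to take that sample after adding extract.

The beads could also carry PPP-1 bound to eIF2γ. This would add background to both arms and shrink the fold difference, but would hide it only if it removed most of the phosphate by 30 minutes. That seems unlikely after washing, and beads in buffer alone will measure it.

So we run it as planned, adding that buffer arm, using fresh extracts without phosphatase inhibitors or chelators, matching manganese and keeping the beads suspended. We plot phospho/total relative to time zero, check that total stays steady, and compare early decay rates above background. We expect a faster fall with normal extract and a slower, probably nonzero, fall with impaired extract, supporting PPP-1-dependent dephosphorylation. If both bottom out by 30 minutes, we sample earlier.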